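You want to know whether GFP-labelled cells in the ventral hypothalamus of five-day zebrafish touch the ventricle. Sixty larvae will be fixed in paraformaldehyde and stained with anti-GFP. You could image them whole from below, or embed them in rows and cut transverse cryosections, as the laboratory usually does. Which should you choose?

Model answer: With many specimens and a buried target, it is worth asking whether preservation will hinder removal of the covering tissue. Joining proteins together probably makes that tissue resist enzymes. This matters when whole brains are wanted in bulk, for which larvae are fixed in 2% trichloroacetic acid, briefly digested with collagenase and swirled apart, although bright-field detail and some antigens suffer.

These sixty larvae may well be hard to digest, but that cannot affect the choice, since neither option uses digestion. Nor does the question require a whole brain. Viewed from below, the hypothalamus lies behind the jaw, whereas a blade passes through the jaw and exposes both the cells and the ventricle. Choose cryosections, keep the paraformaldehyde, and cryoprotect, cut and stain as usual.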